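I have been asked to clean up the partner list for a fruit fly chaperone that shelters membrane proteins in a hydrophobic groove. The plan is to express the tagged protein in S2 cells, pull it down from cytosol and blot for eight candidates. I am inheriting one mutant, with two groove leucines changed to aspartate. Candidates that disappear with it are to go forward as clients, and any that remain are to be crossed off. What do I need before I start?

The crossing off bothers me. With overexpressed human TRC40, groove aspartates reduce binding of most clients but leave golgin-84 in place, and yet lysines at those positions remove much of it. Its transmembrane histidine could be attracted to the aspartates, or the lysines could indirectly upset a contact with its coiled coil. I can't tell in advance whether the fly groove has similar exceptions, but this plan would throw them away unnoticed.

So I need the same two leucines changed to lysine. I'll prepare cytosol without detergent or crosslinker and run empty vector, parent and both mutants side by side. I'll divide each prey signal by recovered bait and include a known client to check that the aspartates reduce binding. Every survivor gets this test, with or without a histidine.

Loss with either mutant will count as groove-sensitive binding. Anything above background with both, as CASP is with TRC40, stays listed as perhaps binding elsewhere. I'll order the lysine construct today and cross off nothing until it has been run.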